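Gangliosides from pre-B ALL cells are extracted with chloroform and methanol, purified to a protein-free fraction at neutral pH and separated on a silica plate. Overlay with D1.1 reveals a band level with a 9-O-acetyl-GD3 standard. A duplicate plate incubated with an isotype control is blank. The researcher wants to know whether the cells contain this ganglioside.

**1. When can D1.1 signal come from something besides the ganglioside?**

This can happen in lysates, cells and tissues, where the antibody can also bind glycoproteins, including one attributed to sialylated nucleolin.

**2. Does that concern apply to this plate?**

It does not. The material is a protein-free lipid fraction, so there are no glycoproteins to contribute.

**3. What should the researcher conclude?**

The overlay can be read in the usual way. Antibody binding, migration with the standard and a blank control support reporting that the cells contain 9-O-acetyl-GD3.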